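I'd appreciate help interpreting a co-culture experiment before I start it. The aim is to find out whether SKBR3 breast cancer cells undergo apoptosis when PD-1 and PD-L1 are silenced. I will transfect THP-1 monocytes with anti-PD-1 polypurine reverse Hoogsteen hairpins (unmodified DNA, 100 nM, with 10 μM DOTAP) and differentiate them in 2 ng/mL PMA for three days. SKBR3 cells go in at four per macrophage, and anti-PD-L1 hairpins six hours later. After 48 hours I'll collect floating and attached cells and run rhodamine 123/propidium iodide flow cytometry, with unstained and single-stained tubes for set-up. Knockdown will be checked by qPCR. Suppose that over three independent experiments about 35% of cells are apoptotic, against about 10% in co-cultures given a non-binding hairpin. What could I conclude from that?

Rhodamine 123 accumulates in mitochondria with an intact membrane potential, and propidium iodide enters cells whose plasma membrane has failed. Cells that lose rhodamine while still excluding propidium iodide are scored as apoptotic. Neither dye identifies the cell type, so your percentage covers SKBR3 cells and macrophages together.

That raises the question of whether the hairpins could simply be killing the macrophages, and the proportions largely settle it. At four SKBR3 cells per macrophage, macrophages start as 20% of the population. They have mostly stopped dividing after PMA, while SKBR3 cells continue, and they are harder to detach, so their share of the sample will probably be lower. Even if they remained at 20% and every one scored as apoptotic, the other 15 percentage points would have to be cancer cells. That would mean roughly 19% of SKBR3 cells were apoptotic, against at most 12.5% in the control. This extreme is also unlikely, because the macrophages received their hairpins three days before co-culture, and many killed by that transfection would be lost before the assay. If both cell types die at similar rates, the SKBR3 figure is close to 35%.

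With a consistent difference across three experiments and knockdown confirmed by qPCR, you could therefore conclude that the combined anti-PD-1 and anti-PD-L1 hairpins increase SKBR3 apoptosis in this co-culture. The non-binding hairpin accounts for the general toxicity of DOTAP and transfected DNA, and collecting floating cells keeps the dying population in the count.

Report it as a rise from about 10% to 35% apoptotic cells in the co-culture, roughly 3.5-fold, which is too large for macrophage death alone to explain. The result applies to silencing both targets together, with apoptosis measured by loss of mitochondrial potential.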